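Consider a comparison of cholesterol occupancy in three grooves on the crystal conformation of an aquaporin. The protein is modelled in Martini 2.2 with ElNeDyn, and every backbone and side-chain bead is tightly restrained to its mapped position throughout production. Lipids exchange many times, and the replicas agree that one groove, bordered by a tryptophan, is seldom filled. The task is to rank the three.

Such occupancies come from counting frames in which a diffusing lipid touches a site. They can mislead when only the backbone is held, because a core-facing side chain may then rotate into the bilayer and remodel the site unnoticed. Here the side-chain beads are held too, so the tryptophan cannot turn outward. The ordinary analysis therefore applies. Divide occupied frames by total equilibrated frames, estimate uncertainty across replicas, and rank the grooves. The seldom-filled groove is weak for this conformation in this model.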